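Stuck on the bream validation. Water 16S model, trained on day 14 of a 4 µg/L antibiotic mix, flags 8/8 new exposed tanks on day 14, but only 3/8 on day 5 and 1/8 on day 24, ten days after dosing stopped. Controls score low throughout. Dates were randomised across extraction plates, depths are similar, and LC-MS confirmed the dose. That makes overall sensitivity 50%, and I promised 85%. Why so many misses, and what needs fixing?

The likeliest explanation is that many of your misses are water with little disturbance to detect. At a few µg/L, the shift can take two weeks to become clear, and it can fade within a week of washout, probably because water exchange removes both drug and suspended bacteria. Your checks make batch, depth and dosing problems unlikely, and 8/8 in new tanks suggests the assay works where it was trained.

The main things to fix are the labels and the claim. The 50% pools three different questions, and day 24 only counts as a miss if the water still differs from controls or you promised to detect past exposure. Even without it, though, you have 11/16, or 69%, during dosing.

Timing may differ in your system, so plot each tank's continuous score by day, and compare exposed with same-day controls using an ordination and Bray-Curtis PERMANOVA, reading effect size alongside significance.

- If exposed tanks score above controls but below the cutoff, the signal is simply weaker. Lower the threshold using training data, and check the cost in specificity.
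- If scores overlap but communities separate, different taxa mark the early or recovery phase. Retrain with several dates, such as days 3, 5, 9 and 14, with matched controls and whole tanks held out. Use only dates where the training tanks diverge, since control-like positives invite false alarms. Give recovery its own class or model only if it separates too.
- If neither separates, there may be little 16S signal at that time, and a different algorithm is unlikely to help. Label day 5 uncertain and day 24 as no detectable disturbance, recording exposure history separately. Restrict the detection window and use LC-MS for early exposure. For past exposure, tank biofilm, resistance gene qPCR or skin swabs are worth piloting, as fish may stay altered after the water looks normal.

Any changes guided by these results will need fresh validation tanks. Also, 8/8 doesn't yet establish 85%, because its exact 95% interval is about 63 to 100%. You would need 19 out of 19 independent exposed tanks to clear 85% with a one-sided 95% bound, and more to allow for any misses.

For now, report sensitivity and specificity separately for each day, and propose that the 85% target apply to sustained exposure of about two weeks, sampled before washout, to be confirmed in the next trial.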